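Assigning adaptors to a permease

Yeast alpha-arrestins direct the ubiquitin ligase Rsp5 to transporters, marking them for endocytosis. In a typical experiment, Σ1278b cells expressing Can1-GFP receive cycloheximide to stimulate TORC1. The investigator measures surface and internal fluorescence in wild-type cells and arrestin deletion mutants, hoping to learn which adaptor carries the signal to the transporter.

Grow the cells on ammonium alone, omitting arginine, lysine and histidine, whose transport may recruit Art1. Add 50 µg/mL cycloheximide for three hours and identify the deletions that preserve surface fluorescence. Under these conditions, endocytosis requires Bul1/2.

Proline seems preferable because it keeps initial TORC1 activity low. However, limited evidence indicates that cycloheximide then bypasses both Art1 and Bul1/2, which you can check by testing the triple mutant on each medium. If proline is unavoidable, stimulate with ammonium instead, using ypt6Δ strains to stop Can1 returning to the surface.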